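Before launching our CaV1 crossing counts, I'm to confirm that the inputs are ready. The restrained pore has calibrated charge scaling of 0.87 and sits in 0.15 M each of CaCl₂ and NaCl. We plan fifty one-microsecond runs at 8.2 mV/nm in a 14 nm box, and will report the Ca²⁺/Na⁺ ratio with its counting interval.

This is a ratio of competing events gathered under an applied force, and enough force can shift the competition. In this model, selectivity disappears around 200 mV, probably because Ca²⁺ no longer shuts Na⁺ out effectively.

That requires a high effective voltage, however. Ours is 0.87 times 8.2 mV/nm times 14 nm, or 100 mV, where the block holds and Ca²⁺ wins by tens to one. The plan already meets the rule of measuring at about 100 mV or less. I expect some two hundred Ca²⁺ crossings and a handful of Na⁺ crossings, whose scarcity the interval will reflect. I'll launch it as written.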